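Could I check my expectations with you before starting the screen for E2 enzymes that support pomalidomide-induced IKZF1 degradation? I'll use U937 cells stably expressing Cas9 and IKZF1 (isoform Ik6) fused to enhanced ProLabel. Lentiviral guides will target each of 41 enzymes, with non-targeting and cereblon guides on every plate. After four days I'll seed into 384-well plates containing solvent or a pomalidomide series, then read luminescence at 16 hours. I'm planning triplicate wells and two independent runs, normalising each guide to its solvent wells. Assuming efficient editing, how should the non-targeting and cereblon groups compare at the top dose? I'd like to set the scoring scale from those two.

Ik6 is the part that stops me. That isoform keeps the C-terminal dimerisation fingers but lacks all four N-terminal zinc fingers, and pomalidomide recruits IKZF1 to cereblon through the second of those. So your reporter has no degron. I might otherwise wonder whether a tagged, ectopic protein is handled quite like native IKZF1, but this one shouldn't be recruited at all. Could dimerising with endogenous Ikaros drag it along? Perhaps slightly, but I wouldn't expect a usable window from that.

At the top dose, then, both the non-targeting and cereblon groups should sit near 100% of their solvent wells. With no loss of signal for cereblon knockout to rescue, you'd be scaling against noise, and even an essential E2 would look inactive.

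I'd check the construct sequence and, if it really is Ik6, rebuild with full-length Ik1. Then pilot just the two controls, blotting endogenous IKZF1 alongside. You want a strong, dose-dependent fall with non-targeting guides and little change with cereblon guides. Once you see that, use them as 0% and 100% rescue.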